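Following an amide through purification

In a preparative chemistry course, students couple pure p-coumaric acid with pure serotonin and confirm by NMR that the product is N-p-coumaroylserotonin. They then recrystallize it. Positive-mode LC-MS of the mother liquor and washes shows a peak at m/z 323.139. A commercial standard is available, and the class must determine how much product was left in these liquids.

A hasty assignment at this mass can put an oxygen on the wrong half of the molecule. That happens when an unknown in a biological extract is named from its formula and a broadly similar spectrum. In beer from Fusarium-infected malt, for instance, the apparent coumaroylserotonin can yield cinnamoyl at m/z 131.05 instead of coumaroyl at 147.04, showing that the amine holds the extra oxygen.

The students, however, made their product from known starting materials and established its structure before recrystallizing it. The oxygen's position is settled, and they can develop the assay directly on the commercial standard.

Optimize 323.1 → 147.04 on that standard, select a qualifier from its spectrum and record the retention time. Measure the volume of each liquid, then dilute an aliquot into the range of a calibration series prepared in matching solvent. The mass in each liquid equals the measured concentration multiplied by the dilution factor and the original volume. Add these masses and divide by the mass of product taken for recrystallization to obtain the fraction lost.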